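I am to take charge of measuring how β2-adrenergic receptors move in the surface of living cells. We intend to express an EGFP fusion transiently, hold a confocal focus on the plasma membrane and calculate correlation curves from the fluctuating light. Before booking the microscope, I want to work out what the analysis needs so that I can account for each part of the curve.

I should fit two diffusion terms, one slow and 2D, the other fast and 3D, and multiply their sum by microsecond photophysics. The receptor's lateral motion gives a decay near 100 ms. The additional decay near 1 ms is tempting to dismiss as blinking, but it arises from material moving through the cell interior, even when free EGFP is undetectable.

My membrane term is (1 − f)/(1 + τ/τslow). My interior term is f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], with f its amplitude share and s the calibrated axial-to-lateral ratio. I multiply their sum by 1 − T + T·exp(−τ/τT), for a dark fraction T relaxing in about 5 µs, divide by the apparent particle number, and add an offset.

Receptor in transport vesicles probably supplies the fast signal, but that is unproven, so I won't equate f with trafficking.

I will book time for two tests on several cells. Going from a 50 to a 100 µm pinhole at constant power should lengthen τfast, which blinking would barely do. Refocusing inward should increase f. Once both hold, I will record the component as fast intracellular diffusion.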